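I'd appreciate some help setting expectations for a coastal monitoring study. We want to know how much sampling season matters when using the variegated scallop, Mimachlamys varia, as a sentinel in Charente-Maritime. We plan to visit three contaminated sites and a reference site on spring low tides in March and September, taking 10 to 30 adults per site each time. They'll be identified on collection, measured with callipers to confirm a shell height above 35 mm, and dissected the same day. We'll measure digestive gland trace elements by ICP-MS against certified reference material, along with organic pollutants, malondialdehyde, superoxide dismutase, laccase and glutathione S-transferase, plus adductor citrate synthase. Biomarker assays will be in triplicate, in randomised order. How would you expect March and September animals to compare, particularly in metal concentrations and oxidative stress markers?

Let's write concentration as metal burden divided by gland mass, and ask which changes faster. Scallops retain metals such as cadmium for months or longer, while gland reserves change within weeks. March animals are coming out of winter, whereas September animals have had months of feeding, partly spent on spawning. If the gland is roughly 30% lighter in March, we get about 40% higher concentration without extra uptake. Winter runoff may add to that, and both can easily exceed analytical error.

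Next we set roughly 10 °C in March against 19 °C in September. That could nearly double metabolic rate, with reproduction adding further demands. Enzymes and malondialdehyde respond over hours to weeks, so they needn't follow the slowly accumulated metals.

Could misidentified or cryptic scallops mislead us? If they differed twofold, we would need about a third of one sample to be the wrong species to rival that mass effect. Adults above 35 mm are fairly distinctive, and we revisit the same nearby sites, so this is unlikely.

We should therefore expect season to matter, potentially as much as site. Our best bet is higher concentrations of many metals in March, by roughly tens of percent up to twofold, with exceptions by element. Oxidative markers should shift too, with malondialdehyde tentatively higher in September, though superoxide dismutase and glutathione S-transferase may move differently. We should compare each site with the same-season reference, recording gland mass and gonad stage to separate dilution from exposure.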